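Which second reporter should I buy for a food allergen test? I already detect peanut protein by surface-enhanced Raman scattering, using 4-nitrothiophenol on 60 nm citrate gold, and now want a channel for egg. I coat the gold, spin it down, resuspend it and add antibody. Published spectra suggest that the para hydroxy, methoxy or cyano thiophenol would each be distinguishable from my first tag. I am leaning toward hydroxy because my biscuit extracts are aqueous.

Buy the cyano compound. A water-loving substituent does not ensure a dispersed colloid, and hydroxy is likely to precipitate your gold before it meets the antibody.

Citrate particles repel each other because they are negatively charged. Thiols push citrate off, and the charge that remains tracks how strongly the substituent withdraws electrons. Look up each candidate's Hammett σp, keep the strongly positive ones, and only then compare bands. Cyano is +0.66, whereas methoxy is −0.27 and hydroxy is −0.37. Trouble begins around −0.2, although that boundary rests on limited evidence and may move with dose, pH or particle size. Cyano also gives you a band at 2225 cm⁻¹, far from nitro's at 1336 cm⁻¹.

Try a small batch with about 4 µM reporter in 2 mM borate at pH 8.5, taking an uncoated tube through the same handling. After spinning and resuspending, both should be red, with similar absorbance near 539 nm. Violet liquid or black sediment means the batch has failed.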